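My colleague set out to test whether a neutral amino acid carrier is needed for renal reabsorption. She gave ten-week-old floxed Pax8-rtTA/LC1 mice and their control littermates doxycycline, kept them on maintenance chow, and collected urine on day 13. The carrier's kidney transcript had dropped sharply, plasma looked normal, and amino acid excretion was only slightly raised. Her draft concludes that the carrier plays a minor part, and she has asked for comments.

Data like these readily arise when deletion stops new synthesis but surviving tubular cells go on using the carrier they already have. Around two weeks in, perhaps two thirds of a stable carrier can remain in cortex, the main site of reabsorption. Maintenance chow also makes modest demands on transport, so her conclusion is premature.

I would request a new cohort, all induced at one age. Every mouse should drink 2 mg/mL doxycycline with 2% sucrose during days 0–10 and again during days 28–30. Isocaloric diets containing 18% or 40% casein should begin by day 28. Cage habituation occupies days 32–34, and urine collection follows on days 35–36. She should profile all urinary amino acids, since cooperating exchangers can be affected and plasma can stay normal despite heavy losses.

Above all, she must show about 90% protein loss in these animals' cortical membranes, blotted separately from medulla. Loss is one minus the normalized knockout-to-control signal ratio. Support for five weeks is narrow, so pilot kidneys from weeks two, four and five should settle her date.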